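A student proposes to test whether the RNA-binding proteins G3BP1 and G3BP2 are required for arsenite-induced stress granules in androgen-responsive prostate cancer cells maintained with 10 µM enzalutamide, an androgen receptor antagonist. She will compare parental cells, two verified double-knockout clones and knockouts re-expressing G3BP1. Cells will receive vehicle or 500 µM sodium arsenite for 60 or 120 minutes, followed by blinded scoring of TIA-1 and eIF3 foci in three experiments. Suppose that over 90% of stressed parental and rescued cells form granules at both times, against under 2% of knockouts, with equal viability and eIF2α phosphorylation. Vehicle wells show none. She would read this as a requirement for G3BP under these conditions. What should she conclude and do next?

I start with the cells before any arsenite reaches them. They have been living in enzalutamide, which could alter growth, translation or G3BP abundance. Could that explain the missing granules? Every line gets the drug, and over 90% of parental cells still respond, so it does not prevent assembly on its own. It might influence how much the cells depend on G3BP, but she already limits her claim to these conditions.

The knockouts have also been through editing and cloning, and could have picked up an unrelated defect. Two verified clones make that unlikely, and restoring granules by putting back G3BP1 makes it very unlikely. Excess G3BP1 can produce granules by itself, which would spoil the rescue, but the vehicle wells have none.

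Next the arsenite goes in. If the knockouts failed to sense it, they would lack granules for an upstream reason, yet their eIF2α phosphorylation is equal. If the responding cells died and washed away, she would be scoring a selected remnant, but viability is equal too, and hidden losses could hardly turn over 90% into under 2%. Might assembly just be slow? I see no sign of catching up between 60 and 120 minutes at a strong dose, and she is making no claim about later times.

Then the cells are fixed and stained. Using G3BP itself as the marker would have made the result circular, but she uses TIA-1 and eIF3, which remain available to report granules, and scores them blind in three experiments. Assemblies too small to resolve could escape her, though those are not the stress granules she is asking about.

What reaches the final count therefore looks like a real failure of assembly. The rescue shows that G3BP1 suffices without G3BP2, while leaving open whether either single knockout would matter. I am confident she should conclude that G3BP, with the two proteins considered together, is required for visible arsenite-induced stress granules in these enzalutamide-maintained cells. She should run the comparison as designed and, given those results, write it up without further controls.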